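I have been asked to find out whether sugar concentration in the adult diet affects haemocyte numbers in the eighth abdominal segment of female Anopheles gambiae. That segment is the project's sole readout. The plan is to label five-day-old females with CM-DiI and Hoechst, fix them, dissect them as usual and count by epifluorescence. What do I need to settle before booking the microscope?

Segment eight is at the tail end, well away from the flight muscles. That matters, because the counts I would worry about after dissection are at the front. Opening a labelled female can reduce the haemocytes identifiable in segment one and make those in the thorax harder to see, most plausibly through the brightness of torn muscle that has taken in dye. If the job included segment one or the thoraco-abdominal junction, I would count there through the dorsal cuticle first.

It includes neither, and intact and dissected preparations both serve for the eighth segment. An extra round of imaging would gain me nothing.

What I do need to allow for is how sparse haemocytes are back there. I should record zeros as real counts and resist accepting doubtful specks. I will work at 200–400× and require both dyes and a diameter of 9–18 µm, with identical handling for every diet. I am booking the microscope and dissecting as planned.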